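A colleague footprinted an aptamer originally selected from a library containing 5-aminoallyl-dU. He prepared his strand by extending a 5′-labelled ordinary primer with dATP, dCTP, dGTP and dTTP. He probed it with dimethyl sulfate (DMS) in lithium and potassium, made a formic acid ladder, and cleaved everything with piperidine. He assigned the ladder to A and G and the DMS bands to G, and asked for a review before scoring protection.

His assignments follow the right rules. When a strand actually contains aminoallyl-dU, that residue gives bands in both the formic acid and DMS reactions, and it must be counted to keep the numbering correct. This strand was made with dTTP, so it contains ordinary thymine, whatever the original library held. The ladder is therefore A+G and the DMS lanes are G. He can subtract background, normalise to total lane signal, and score each guanine as 1 − (potassium intensity / lithium intensity). The result will describe the thymine version of the aptamer.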